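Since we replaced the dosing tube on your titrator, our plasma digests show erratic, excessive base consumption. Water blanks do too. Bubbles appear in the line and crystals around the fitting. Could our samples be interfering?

Your samples are very unlikely to be responsible, since water blanks do it too. The bubbles and crystals point to a leak at the new fitting, so the titrator counts base that never reaches the vessel.

- Wearing gloves and eye protection, drain the line, undo the fitting and rinse off the crystals.
- Check the tube size and the ferrule or flare, replace anything damaged, and reseat it finger-tight.
- Refill with fresh base and purge until no bubbles remain.
- Dispense and weigh several 1 mL portions, allowing for density, then repeat the water blank.

If it still leaks, ask us for a replacement tube assembly and have the valve port checked for cracks. Repeat the digests run since the change, or measure retained samples by OPA, as their base totals are unreliable.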